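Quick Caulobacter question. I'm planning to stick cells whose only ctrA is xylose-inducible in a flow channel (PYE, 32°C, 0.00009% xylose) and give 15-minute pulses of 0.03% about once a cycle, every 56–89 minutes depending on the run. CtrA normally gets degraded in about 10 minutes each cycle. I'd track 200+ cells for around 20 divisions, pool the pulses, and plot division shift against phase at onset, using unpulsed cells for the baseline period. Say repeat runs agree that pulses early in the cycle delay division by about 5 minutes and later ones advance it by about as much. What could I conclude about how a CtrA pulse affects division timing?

Let's imagine that the curve proves wrong even though the repeats agree and the unpulsed cells look healthy. The step those checks can't see is the pooling, which credits each shift to the latest pulse. If cells remembered the previous one, whose timing is correlated with the current phase, we could get the same distortion in every run.

What would hold that memory? Xylose washes out, leaving 41 to 74 minutes between pulses, and bacterial messages generally last only minutes. CtrA itself is cleared in about 10 minutes once per cycle, so any surplus should largely disappear at each clearance. A pulse that merely moves the cell along its cycle is already accounted for when we measure phase afresh from the latest division. Some memory could survive in cell size or downstream proteins, but to create this curve it would need to supply a swing of about 10 minutes, with a change of sign. That is unlikely after such mild perturbations, and we can check it in the existing data by comparing first pulses with later ones, and short spacings with long.

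The other hidden step is assigning phase. Longer cycles catch more pulses, and only cells that haven't yet divided can receive a very late one. With an illustrative 70-minute cycle and a 10-minute standard deviation, the average bias is roughly 1 to 2 minutes, growing at the latest ages. However, with phase defined as time since division over the baseline period, this makes late pulses appear to delay division, whereas we see an advance.

So we can conclude that a pulse of ctrA induction shifts division according to phase in this strain, delaying it by about 5 minutes early in the cycle and advancing it by about as much later. Pooling is reasonable. The pattern fits early CtrA holding back replication initiation and later CtrA promoting division genes, although timing alone doesn't establish those mechanisms.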